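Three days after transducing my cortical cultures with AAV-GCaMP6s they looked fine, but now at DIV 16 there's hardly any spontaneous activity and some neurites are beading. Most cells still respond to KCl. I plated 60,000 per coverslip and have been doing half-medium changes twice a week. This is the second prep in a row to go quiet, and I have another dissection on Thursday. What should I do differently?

On Thursday I'd cut the virus dose first. Too much GCaMP for too long is my best bet, because expression keeps climbing well past day three, buffering calcium and eventually damaging neurons. Try one third and one tenth of your dose, added around DIV 7, with a synapsin promoter if you have the choice. Keep some coverslips at the current dose and some untransduced.

The next suspect is general culture decline, especially from evaporation or feeding. Fill spare wells with sterile water, compare spent and fresh medium osmolality, and use fresh B27 in warmed, equilibrated, glutamate-free medium. Your 60,000 cells are reasonable on 12 mm coverslips but sparse on 18 mm, where I'd use about 150,000. If you add AraC, reduce or delay it to preserve glial support.

Recording conditions can also silence a network, although they wouldn't explain beading in the incubator. Image at 35 to 37 °C with about 2 mM calcium, 1 mM magnesium and 4 mM potassium. A KCl response only shows that cells can still depolarise and admit calcium.

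Before Thursday, look for bright, GCaMP-filled nuclei, which suggest overexpression, and inspect any untransduced siblings. If those are beading too, fix the culture first. Bursting after 20 µM bicuculline would show that the synapses still work. If low virus doses prove too dim, load untransduced coverslips with Fluo-4 AM.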